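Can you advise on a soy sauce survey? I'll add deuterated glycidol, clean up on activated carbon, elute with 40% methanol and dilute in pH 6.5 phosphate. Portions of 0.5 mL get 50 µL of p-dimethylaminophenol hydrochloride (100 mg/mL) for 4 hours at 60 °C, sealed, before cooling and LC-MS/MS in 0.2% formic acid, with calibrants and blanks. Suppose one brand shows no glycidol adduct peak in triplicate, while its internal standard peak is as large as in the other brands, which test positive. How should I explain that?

A missing peak means either that there was too little glycidol to detect or that its signal was lost along the way. One possible loss is breakdown of the adduct during the four hours at 60 °C or in the formic acid. However, your deuterated glycidol goes in before cleanup and forms a chemically equivalent adduct in the same vial, so any breakdown would affect both almost equally. Degradation severe enough to erase the native peak would also have sharply reduced the internal standard peak, and yours is full size.

The same reasoning covers poor recovery from the carbon, failed derivatisation and ion suppression by that particular sauce. The positive brands show that native glycidol survives the procedure, and agreement across triplicates makes a one-off slip unlikely.

That brand therefore contains no glycidol detectable by your method, plausibly because of different ingredients or processing. Report it as not detected, state your detection limit, and cite the normal internal standard response as evidence that the assay worked in that sample.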